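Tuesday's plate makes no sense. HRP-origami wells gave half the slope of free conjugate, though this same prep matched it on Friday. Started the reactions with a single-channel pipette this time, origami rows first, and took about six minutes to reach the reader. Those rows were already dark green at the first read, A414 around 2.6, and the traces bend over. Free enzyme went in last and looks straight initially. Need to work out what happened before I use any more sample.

Most likely I missed the initial rate in the origami wells. They had up to six minutes' head start, and at A414 of 2.6 they were near the reader's limit and possibly running short of substrate. I compared their late slope with the free enzyme's early one, so this plate is no evidence that the prep has deteriorated.

I can check without using any sample:

- I'll compare slopes over the same absorbance range, if the traces overlap. Free enzyme bending similarly near 2.6 would support the timing explanation.
- I'll divide the first blank-corrected origami reading by its approximate reaction time. About 2.6 in six minutes means at least 0.4 per minute initially, which I can compare with the free enzyme and Friday's rates.

For the repeat, I'll dilute both samples ten- to twentyfold in buffer that keeps the usual magnesium, and rehearse with free conjugate. With the reader already set up, I'll start interleaved wells using a multichannel, or just a few at a time with the single-channel. I'll read within 30 seconds, then every 10 to 15 seconds, and fit only the straight portion below about 1.

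If the origami still gives half the rate, I'll recheck its concentration and run a gel for aggregation or loss.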